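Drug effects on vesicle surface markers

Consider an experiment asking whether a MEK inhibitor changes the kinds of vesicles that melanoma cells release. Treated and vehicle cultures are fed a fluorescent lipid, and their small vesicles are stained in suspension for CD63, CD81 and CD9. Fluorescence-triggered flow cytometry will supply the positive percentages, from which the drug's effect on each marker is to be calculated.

Stain both arms for CD63 in 100 µL, using 10 µg/mL antibody and 1 × 10^7 labelled vesicles. In 25 µL, some melanoma vesicle and antibody pairings lose about three quarters of their CD63-positive percentage, while CD81 and CD9 hold steady. Twice the antibody gives no significant rescue, so apparent saturation proves little. Because fewer vesicles read higher in that volume, a drug that merely reduces release could seem to enrich CD63 if inputs go unmatched. Keep both arms at 100 µL unless each antibody, at fixed concentration and input, gives equal percentages in the two volumes.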